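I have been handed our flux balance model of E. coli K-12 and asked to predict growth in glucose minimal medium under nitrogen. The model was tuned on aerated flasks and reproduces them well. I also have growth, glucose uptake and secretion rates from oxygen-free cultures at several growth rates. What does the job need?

Closing oxygen won't be enough, because fitted ATP maintenance absorbs any overestimate of respiratory yield. The total, NGAM + GAM × growth rate, reaches about 70 mmol/gDW/h in fast aerobic growth but stays near 20 anaerobically, almost regardless of growth rate. I would overcharge fast growth about threefold.

So I'll replace both terms. With oxygen closed and growth and succinate secretion fixed, I'll find the total at which minimum glucose uptake matches each measurement, then fit a new slope (GAM) and intercept (NGAM). Labs' findings differ, so I'll check against withheld acetate, ethanol and formate rates.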